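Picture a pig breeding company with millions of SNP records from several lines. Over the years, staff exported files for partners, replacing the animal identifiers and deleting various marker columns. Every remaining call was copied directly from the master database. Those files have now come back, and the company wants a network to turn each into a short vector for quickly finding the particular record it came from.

We can train this contrastively, pulling two versions of a record together and pushing other records away. The usual way to make those versions is to mask markers. Should that worry us?

It would if we wanted unfamiliar pigs to settle near their own populations. For that purpose masking alone generalizes poorly, possibly because exact visible calls act as an individual fingerprint, and we would make allele flipping our main augmentation.

But look at what came back. Each file holds an exact partial copy, and we want its original. A fingerprint is just what we need. Training the network to overlook allele differences could blur the distinction between littermates, whom we must tell apart.

So we mask. Make two views of each record, deleting columns in patterns and amounts like those in the exports. Encode missing as a fourth state, and include close relatives among the negatives. Then embed the database, retrieve a shortlist for each query, and confirm the match by comparing the shared calls directly. To test it, make fresh exports with known origins and count how often the right record is recovered.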